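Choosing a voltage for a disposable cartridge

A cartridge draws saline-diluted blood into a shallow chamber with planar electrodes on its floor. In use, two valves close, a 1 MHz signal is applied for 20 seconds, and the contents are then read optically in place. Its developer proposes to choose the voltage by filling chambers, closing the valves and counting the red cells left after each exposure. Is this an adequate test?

Run the test as proposed, with fresh sample at each voltage and the temperature well below 55 °C, where heat alone ruptures red cells. Testing at rest can mislead for devices that operate under flow, because limited evidence indicates that stationary cells can survive on electrode centres while flowing cells lyse. This cartridge, however, does its work with the valves closed, so any survivor is a real failure. Count across the whole chamber, including the electrode centres. Choose the lowest voltage that reliably clears it, and revise the design if none does.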